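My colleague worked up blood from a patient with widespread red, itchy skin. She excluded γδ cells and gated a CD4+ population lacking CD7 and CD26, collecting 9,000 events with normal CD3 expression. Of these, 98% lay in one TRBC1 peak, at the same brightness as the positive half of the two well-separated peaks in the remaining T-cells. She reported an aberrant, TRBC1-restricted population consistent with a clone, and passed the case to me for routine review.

Her interpretation is sound. A compact TRBC1 cluster is misleading when it stains dimly, because TRBC1 used alone can produce intermediate subsets even in benign blood. The risk is greater when the dim staining itself was used to draw the gate. Such a finding is indeterminate and calls for dual TRBC1/TRBC2 staining or another clonality assay.

This peak, however, is as bright as the normal TRBC1-positive cells in the same tube, so there is no dim subset to resolve. I therefore reviewed it in the usual way.

The population was selected by CD4, CD7 and CD26, which makes its uniform TRBC1 expression an independent observation. The event count is far above the minimum of 200. The remaining T-cells separate cleanly, showing that the stain worked. Finally, 98% positivity exceeds the 85% threshold for restriction.

I would release the report as written, without adding a TRBC2 tube. Whether this clone represents blood involvement by a cutaneous lymphoma depends on its absolute count, the skin biopsy and the clinical findings.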